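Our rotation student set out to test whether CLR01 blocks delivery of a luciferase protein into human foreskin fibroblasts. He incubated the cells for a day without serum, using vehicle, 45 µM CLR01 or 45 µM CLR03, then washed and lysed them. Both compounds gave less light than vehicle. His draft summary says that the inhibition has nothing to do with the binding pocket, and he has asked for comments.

Measure the health of the CLR03-treated cells before accepting that conclusion. At 45 µM, the control is well past the roughly 17 µM these cells can be expected to tolerate for a day without serum. The active tweezer is usually tolerated at this dose. Less light could therefore mean blocked delivery with CLR01 and fewer healthy cells with CLR03.

How much damage to expect is not well established. He should reproduce his culture conditions, titrate each compound from 5 to 50 µM, and record MTT and nuclear counts. A threshold chosen beforehand, say 90% of vehicle, gives each compound its maximum usable dose.

He can then repeat the delivery assay with equal concentrations that both compounds pass, probably 5 and 15 µM. If cell number and light still fall together with CLR03, he should go lower. Dividing the old readings by cell number will not rescue them, because stressed survivors may take up protein differently.

The 45 µM CLR01 result can stand against vehicle once viability is confirmed, but it leaves the pocket's involvement open.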